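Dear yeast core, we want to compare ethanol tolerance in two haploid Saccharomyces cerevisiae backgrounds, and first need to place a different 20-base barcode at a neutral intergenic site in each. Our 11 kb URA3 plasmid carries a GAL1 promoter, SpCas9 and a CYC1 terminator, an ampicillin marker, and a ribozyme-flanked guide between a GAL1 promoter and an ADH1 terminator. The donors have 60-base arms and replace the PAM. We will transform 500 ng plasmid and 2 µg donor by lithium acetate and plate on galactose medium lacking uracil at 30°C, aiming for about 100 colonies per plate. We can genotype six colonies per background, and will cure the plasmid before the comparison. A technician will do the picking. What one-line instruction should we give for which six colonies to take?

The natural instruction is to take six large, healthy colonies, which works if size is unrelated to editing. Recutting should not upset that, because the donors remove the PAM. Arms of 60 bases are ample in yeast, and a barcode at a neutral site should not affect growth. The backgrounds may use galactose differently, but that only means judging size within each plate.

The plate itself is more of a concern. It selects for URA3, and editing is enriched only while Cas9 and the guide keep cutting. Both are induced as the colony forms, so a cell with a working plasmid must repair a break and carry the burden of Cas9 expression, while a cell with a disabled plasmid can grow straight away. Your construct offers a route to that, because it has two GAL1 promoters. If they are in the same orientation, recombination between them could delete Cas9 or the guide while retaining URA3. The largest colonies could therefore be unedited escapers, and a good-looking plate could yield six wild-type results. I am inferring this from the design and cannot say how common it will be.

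The choice may not depend on knowing that frequency, though. If size is unrelated to editing, six small colonies are as good as any other six. If escapers grow faster, every large colony taken uses up a test on the class most likely to be wild type. For large colonies to be the better choice, editing would have to give a growth advantage over other survivors, and a neutral barcode offers none over a cell that has stopped cutting. You need one correct clone per background, so there is little to gain from spending picks on a comparison of sizes.

Small colonies do carry a risk of their own. The very tiniest may be abortive transformants or respiratory mutants, and a respiratory defect would survive plasmid curing and distort your ethanol comparison. I would therefore leave the plates for four to five days, so that slower colonies are properly established, and confirm that the edited clones you keep grow on glycerol. I am fairly confident of the direction of the bias, although its size in your strains is unknown and only genotyping will prove an edit.

The line I would give is: "After four to five days, pick six small, established, well-separated colonies per background, judging size within each plate and leaving all the large ones."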